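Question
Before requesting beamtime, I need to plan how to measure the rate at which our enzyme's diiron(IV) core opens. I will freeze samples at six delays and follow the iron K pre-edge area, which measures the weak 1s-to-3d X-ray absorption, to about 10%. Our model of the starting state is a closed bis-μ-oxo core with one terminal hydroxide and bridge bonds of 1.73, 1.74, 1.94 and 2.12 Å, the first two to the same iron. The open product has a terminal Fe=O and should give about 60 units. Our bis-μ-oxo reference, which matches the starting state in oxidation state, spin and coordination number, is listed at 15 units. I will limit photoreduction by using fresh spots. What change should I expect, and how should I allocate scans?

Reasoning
Taking the reference at face value gives a rise from 15 to 60 units, easily followed at 10% precision. However, the 15 belongs to another compound, and the starting state has not been measured. The question is whether matching oxidation state, spin and coordination number makes that value transferable.

Pre-edge intensity comes largely from 4p mixing into 3d orbitals, which grows as short, covalent bonds make a site less centrosymmetric. A low area suggests fairly balanced bonding in the reference. In the model, one iron has two adjacent oxo bonds of 1.73 and 1.74 Å, whose contributions cannot cancel as opposed bonds would. That site could approach a terminal Fe=O in intensity while the core remains closed.

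The second iron might dilute this effect, since the measurement averages both sites. Yet its bridges are long and unequal, and if it carries the hydroxide, it probably has a dominant short bond of its own. Strong opposing ligands could restore some balance, but nothing stated suggests them. The geometry therefore favours a starting area well above 15. Photoreduction could also compress the contrast, but fresh spots already address it.

A starting area of 30 to 50 units seems plausible, as a judgement rather than a calculation. At 45, the full change would be 15 units, with a combined uncertainty of about 7.5. Six delays would divide that into steps of roughly three units, too small to define a rate. At 30, the change would be about 30 ± 7, enough for a rough fit. Extra scans would help only insofar as the error comes from counting rather than background subtraction.

The working expectation is thus a rise of about 20 units, with a real risk of no resolvable change. Confidence is fairly high that 45 overstates it. The first scans should go to replicated starting and fully opened samples, fitted identically, ideally in a short preliminary allocation. The six delays merit beamtime only if that difference reaches about five times its uncertainty. Otherwise, the rate should come from freeze-quench Mössbauer spectroscopy.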